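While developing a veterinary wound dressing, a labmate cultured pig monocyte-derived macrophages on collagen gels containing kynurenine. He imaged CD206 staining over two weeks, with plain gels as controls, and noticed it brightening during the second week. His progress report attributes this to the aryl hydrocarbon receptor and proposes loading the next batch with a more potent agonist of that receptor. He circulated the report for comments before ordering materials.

The replacement could fail, because such a late response may come from quinolinate that the macrophages produce from kynurenine. Mouse evidence points to NMDA receptors, Foxo1 and PPARγ, though pigs need their own test. Before reformulating, he should expose cells on gels to vehicle, kynurenine or equally concentrated quinolinate, and treat half of each group with UPF648 to block kynurenine 3-monooxygenase. Mass spectrometry must show less quinolinate being formed. A lost kynurenine response alongside an intact quinolinate response implicates the product. If both persist, direct signaling or another metabolic branch becomes the better explanation.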